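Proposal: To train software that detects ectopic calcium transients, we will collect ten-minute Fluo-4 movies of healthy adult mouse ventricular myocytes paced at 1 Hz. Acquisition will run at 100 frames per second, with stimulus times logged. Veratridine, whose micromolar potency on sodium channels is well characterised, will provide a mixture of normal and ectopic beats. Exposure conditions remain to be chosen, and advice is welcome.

Review: Readers may ask whether the camera will miss brief events, but 100 frames per second is ample for whole-cell transients. The weaker link is the implied step from potency at a protein to dose in a working cell. Potency tells us what affects half of the molecules. If their effect is stored up over many cycles, a tiny fraction of them may be enough to upset the whole system.

In these myocytes the stored quantity is probably sodium, which enters through a few lingering channels on every beat and shifts sodium/calcium exchange toward calcium gain. Dosing by channel potency would yield movies of cells going into hypercontracture. The software would learn to recognise dying cells, with few examples of the mixed rhythm it is meant to analyse.

The proposal should specify a titration from nanomolar levels. Under this pacing, some 20 nmol/L veratridine can elicit transients between stimuli within minutes, whereas higher doses cause overload that doesn't reverse. The channel figure may thus be too high by two orders of magnitude or more. Support for the starting dose is narrow, so pilot it at the temperature and bath calcium intended for the movies. Accept only cells that are regular beforehand, apply 20 nmol/L, and count unpaced peaks by hand against the stimulus log. Make small increases if none appear, and reduce the dose if cells start to hypercontract. Collect the training set where ectopic and paced beats coexist for all ten minutes.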